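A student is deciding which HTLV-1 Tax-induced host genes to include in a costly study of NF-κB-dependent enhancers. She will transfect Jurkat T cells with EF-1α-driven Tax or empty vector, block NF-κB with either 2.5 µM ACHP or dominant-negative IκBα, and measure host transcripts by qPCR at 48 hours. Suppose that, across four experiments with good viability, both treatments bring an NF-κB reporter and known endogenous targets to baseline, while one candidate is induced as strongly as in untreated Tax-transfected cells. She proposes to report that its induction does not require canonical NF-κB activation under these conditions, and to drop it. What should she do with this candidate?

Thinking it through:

The conclusion would fail if the candidate transcript came from cells that received Tax but escaped inhibition. That can happen with a cotransfected dominant negative, but ACHP reaches the whole culture. Moreover, the known endogenous targets return to baseline in the same cell population, which argues against both an uninhibited subset and a block that works only on plasmid reporters.

The treatments might instead change how much Tax is made or which cells survive to be sampled. EF-1α is not strongly dependent on NF-κB, and good viability makes major selection unlikely. A loss of Tax would also tend to reduce induction, whereas this candidate remains fully induced. A drug side effect could conceivably replace the lost signal, but dominant-negative IκBα would have to produce the same compensation across four experiments.

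A stable transcript made before inhibition took hold could persist to 48 hours. With the inhibitor protein expressed alongside Tax, however, any early window should be short and is unlikely to yield the same level as two days of unopposed signaling. Similarly, a gene unusually sensitive to residual NF-κB would probably show at least some decline under one of the treatments.

Tax also activates noncanonical NF-κB, as well as CREB and SRF pathways, so there are plausible alternative routes to induction. Her wording allows for all of them because it is limited to canonical activation under these conditions. Identifying the actual route is unnecessary for deciding where to spend the enhancer budget.

Her reading is well supported and can be held with good confidence. She should report the result as proposed and drop the candidate.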